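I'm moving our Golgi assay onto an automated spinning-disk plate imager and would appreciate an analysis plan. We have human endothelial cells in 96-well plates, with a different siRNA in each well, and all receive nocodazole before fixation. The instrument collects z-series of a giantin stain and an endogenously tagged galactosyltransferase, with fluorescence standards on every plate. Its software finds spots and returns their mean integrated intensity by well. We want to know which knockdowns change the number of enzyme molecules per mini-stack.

Replace the built-in average with total enzyme divided by total stacks. Roughly half the spots in dispersed endothelial Golgi appear to be stable two-stack units. Assuming equal content per stack, a paired fraction f inflates the spot mean by 1 + f, or about 1.5-fold. A knockdown that merely changed pairing could also look like a hit.

Build the pipeline this way.

1. Make masks from giantin alone, and turn off spot splitting so that touching partners stay together.
2. Export every object's long axis, L, and integrated enzyme signal after background subtraction. Review a gallery of bent shapes, which may be angled pairs.
3. Determine the length of one stack, l, preferably from electron micrographs of similarly treated cells. A provisional value is 0.6 μm. Deconvolve, or calibrate lengths with beads of known size, so that blur does not promote singles to pairs.
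4. Compute n = max(1, round(L/l)) for each object. Values above two should be rare, so review wells with many for crowding or poor dispersal.
5. Convert signal to molecules with the plate's standards. Calculate Σ molecules / Σ n over the same objects in each cell, then summarize the cells by well.
6. Output each well's paired fraction next to its copy number.

Switching the software to medians won't do, because a median can sit in either size class or between them.

Pairing has not been seen consistently across labs, so validate this on a pilot plate. Objects with n = 2 should hold about double the enzyme, and an analysis restricted to n = 1 should match the full result. Where that fails, keep the classes separate. Flag short objects with double brightness, which may be pairs standing along the optical axis. Rerun with different thresholds and values of l, and report the spread. Finally, examine controls and leading hits by super-resolution or electron microscopy, because length cannot tell a pair from one stack that a knockdown has enlarged.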